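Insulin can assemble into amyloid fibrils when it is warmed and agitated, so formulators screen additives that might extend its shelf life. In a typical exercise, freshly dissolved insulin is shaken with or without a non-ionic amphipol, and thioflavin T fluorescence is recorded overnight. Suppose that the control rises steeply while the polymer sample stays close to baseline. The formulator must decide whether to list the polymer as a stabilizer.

Before deciding, examine both endpoint samples by negative-stain electron microscopy, comparing several fields. Plentiful fibrils in the dim sample mean that the dye is under-reporting. Aβ42 monomers can fibrillate extensively in non-ionic amphipol with little fluorescence, possibly because a polymer coat excludes the dye. Yet Aβ42 oligomers made in detergent and then trapped in that polymer stay free of fibrils, and their signal is similarly low. A weak reading therefore fits opposite outcomes. The evidence is limited to Aβ42, so let the images establish what insulin does.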